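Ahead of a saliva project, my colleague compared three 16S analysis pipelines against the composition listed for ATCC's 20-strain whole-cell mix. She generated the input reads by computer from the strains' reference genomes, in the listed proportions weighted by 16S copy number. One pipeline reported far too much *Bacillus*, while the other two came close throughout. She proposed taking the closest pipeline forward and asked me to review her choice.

Picking the closest match is the natural first move, and here it is right. It becomes unsafe when real cells are extracted, because a particular mock product can depart severely from its label under every kit. A second supplier's mock is then needed to interpret the errors.

Her reads were simulated, so their composition is known and no cell preparation contributed. The excess *Bacillus* belongs to the pipeline reporting it. She should rank the pipelines by genus-level Bray-Curtis dissimilarity from the input proportions and proceed with the lowest, as proposed.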